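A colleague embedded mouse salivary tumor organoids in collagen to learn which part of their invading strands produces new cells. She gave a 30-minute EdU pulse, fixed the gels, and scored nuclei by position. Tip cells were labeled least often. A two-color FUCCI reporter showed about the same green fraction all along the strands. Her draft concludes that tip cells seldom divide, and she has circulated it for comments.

EdU records where a cell copies its DNA, and that cell may divide somewhere else hours later. In 3D strands, cells can replicate at the rear and overtake their neighbors during G2, so the least labeled position may host the most divisions. FUCCI cannot rescue the draft, because its green signal merges S and G2, whose gradients can cancel.

She should add stains for phospho-histone H3 (M), cyclin B1 (G2 when cytoplasmic and phospho-histone H3 is absent), and Ki-67. She should then plot G2/S and M/Ki-67 against rank from the tip. Stationary cells with uniform phase durations give flat ratios, whereas a tipward rise suggests drift. Raw mitotic fractions predict divisions per cell.

Next, she should fix gels immediately after EdU pulses of 15 to 120 minutes. Drift puts the older, unlabeled G2 cells ahead of the younger, labeled ones.

Evidence for this behavior varies between laboratories, so she should film her own organoids and count divisions per cell-hour at each rank before keeping or reversing her conclusion.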